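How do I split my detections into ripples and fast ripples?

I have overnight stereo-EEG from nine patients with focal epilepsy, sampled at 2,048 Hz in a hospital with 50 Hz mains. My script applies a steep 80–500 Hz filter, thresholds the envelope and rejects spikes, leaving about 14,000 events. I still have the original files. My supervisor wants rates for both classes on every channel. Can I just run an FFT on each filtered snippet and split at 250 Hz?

Best answer: Your ripple rates would probably come out too high, because they would include gamma. A short, strong 70 Hz burst spreads energy above 80 Hz, passes even a steep filter, and survives spike rejection because it really oscillates. Such events could be around a fifth of your list. That figure is thinly supported, so check yours.

Go back to the original files and cut one unfiltered second around each event. Compute a Stockwell transform, and read the spectrum at the moment the filtered envelope is largest. Search from 60 to 500 Hz. You need both changes, since starting at 80 Hz hides gamma even in raw data.

Next, find the minimum between 40 Hz and your peak. Across the envelope's half-maximum width, its power should stay under 0.8 times the peak's, and the peak should exceed half the nearest local maximum below that trough. Calibrate those provisional cutoffs by eye.

Report three rates: gamma below 80 Hz, ripples from 80 to under 250 Hz, and fast ripples at 250–500 Hz. If peaks pile up at 60 Hz, lower both floors as far as mains noise allows.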